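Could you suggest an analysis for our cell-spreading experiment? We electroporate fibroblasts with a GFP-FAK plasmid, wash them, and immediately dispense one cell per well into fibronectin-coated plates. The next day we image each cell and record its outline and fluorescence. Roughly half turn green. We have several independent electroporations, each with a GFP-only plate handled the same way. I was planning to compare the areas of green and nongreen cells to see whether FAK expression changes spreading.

Your planned comparison fits this design. I would advise against it in a shared dish or spheroid, where expressing cells can influence the others through contact, matrix or secreted factors. There, nongreen cells may carry much of the response, and using them as a baseline can even invert the answer. Your cells have each been alone in a well since before expression began, so that influence has no route.

1. Confirm that each scored well holds one living cell, applying the same criteria whatever its color.
2. Choose a single fluorescence cutoff before examining the areas.
3. Trace outlines in a channel other than GFP, so brightness cannot affect the measured size.
4. On each plate, subtract the median nongreen area from the median green area.
5. Do the same on the GFP-only plates, as the usual check that plasmid uptake or GFP itself does not track with size.
6. Summarize the differences with a confidence interval, treating each electroporation as one replicate.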